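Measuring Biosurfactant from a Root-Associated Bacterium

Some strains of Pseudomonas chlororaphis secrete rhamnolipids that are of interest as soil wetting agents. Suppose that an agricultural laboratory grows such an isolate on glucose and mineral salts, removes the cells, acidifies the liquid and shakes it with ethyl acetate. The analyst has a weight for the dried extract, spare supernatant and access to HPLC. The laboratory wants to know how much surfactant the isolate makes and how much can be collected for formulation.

An extract's weight reflects only the material that reached the solvent, and this may be far less than the amount that left the water. A third layer, the interphase, can form between the liquids and persist through centrifugation. It is thought to contain proteins and peptides that retain rhamnolipid. Removal from the water can thus exceed 98% even when half or more of the product goes uncollected.

The main control is pH. Acid protonates rhamnolipids and favors their transfer, but the interphase grows under very acidic conditions as well as toward neutrality and above. In minimal medium, about pH 3 is the working target. This value has a limited basis in Pseudomonas putida and should be checked for another species as follows.

1. Use minimal medium where possible. Peptide-rich media can produce interphases that pH adjustment alone may not prevent.
2. Reserve untreated supernatant. Adjust triplicate aliquots to pH 2, 3, 4 and 5 with HCl, correcting overshoots with NaOH before solvent is added.
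3. Combine five parts sample with one part ethyl acetate, and agitate at roughly 250 rpm for 30 minutes at room temperature.
4. Centrifuge and grade the boundary by eye. Measure both phase volumes, as ethyl acetate is partly soluble in water.
5. Remove the clear upper phase, and store the interphase until the product is accounted for.
6. Analyze the untreated supernatant, final water and solvent by HPLC. Multiply concentration by volume to obtain their respective masses, S, A and O.
7. Calculate recovery as O/S and removal as (S − A)/S. Adopt the pH with the greatest recovery and cleanest boundary.

Here S measures production, and O measures what can be collected. Removal minus recovery estimates the trapped fraction, although trapping is an inference. A fall in aqueous protein during extraction offers supporting evidence. Further extraction of the exhausted water cannot restore the loss, while washing the interphase with new solvent is a reasonable but untested remedy.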